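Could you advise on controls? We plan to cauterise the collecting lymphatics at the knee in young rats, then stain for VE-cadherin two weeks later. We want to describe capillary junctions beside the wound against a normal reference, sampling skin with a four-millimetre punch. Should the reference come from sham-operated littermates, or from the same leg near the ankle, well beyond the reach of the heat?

Ask where your reference site drains. Tissue that escapes an injury can still be altered if its fluid must leave through the injured place. Ankle lymph travels up the leg towards the collectors you will destroy. If junctions deteriorate at both sites, their difference will shrink, and you could call damaged capillaries normal.

In young mouse ears, genetic damage to collectors is enough to disorganize buttons in untargeted capillaries within two weeks, probably through reduced flow. For cauterised rats that is only a suspicion, but it makes the ankle an unsafe baseline.

Use the shams, matching the biopsy site, and set normal button length, spacing and orientation from them. Take ankle punches from both groups as well, and check tracer drainage from the paw. That should tell you whether the disturbance extends down the leg.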